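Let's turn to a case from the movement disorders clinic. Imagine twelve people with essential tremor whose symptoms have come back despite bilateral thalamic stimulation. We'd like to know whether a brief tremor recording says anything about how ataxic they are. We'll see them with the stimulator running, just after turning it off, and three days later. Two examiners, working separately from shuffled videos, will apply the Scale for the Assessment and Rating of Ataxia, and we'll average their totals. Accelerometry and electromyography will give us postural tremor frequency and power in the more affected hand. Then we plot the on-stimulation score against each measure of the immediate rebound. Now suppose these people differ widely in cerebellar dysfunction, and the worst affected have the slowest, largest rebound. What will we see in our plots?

The ataxia scale adds eight items, covering gait, stance, sitting, speech and limb coordination, to give a total from 0 to 40, with higher scores meaning worse function. Our recordings give us a spectrum, in which the position of the peak tells us how fast the hand oscillates and its power reflects how large the oscillation is.

We might pause over the nose-finger item, since it grades tremor. Could we just be plotting tremor against itself? For that, tremor would have to account for much of the spread in totals. But this item, averaged across the two sides, supplies at most four points, and we score it with stimulation running, before the rebound. Our patients might differ by roughly a point or two on it, whereas their widely differing cerebellar function will show across the other 36 points, half of which come from gait, stance and sitting. The item also grades amplitude, so it awards nothing for slowness. The overlap is too small to create our pattern.

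With ataxia score on the vertical axis, then, we will see a downward trend against rebound frequency and an upward trend against rebound power, which is best displayed on a logarithmic axis. Our twelve points will show some scatter, but the most ataxic patients will sit at the upper left of the frequency plot and the upper right of the power plot.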